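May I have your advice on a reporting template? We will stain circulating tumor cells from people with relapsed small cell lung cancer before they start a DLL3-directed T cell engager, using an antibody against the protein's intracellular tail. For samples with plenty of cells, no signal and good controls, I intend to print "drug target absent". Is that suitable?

That wording claims too much. Your antibody examines the tail, and the drug binds outside the cell. With tarlatamab, low scores usually mean progression, yet patients with samples like these can respond, most plausibly because a splicing change disrupts the stained epitope while sparing the extracellular site.

Save cells from every draw. When many are negative, stain parallel aliquots with your antibody and a validated extracellular one, including positive and negative lines, before inferring anything about target loss.

Change the template to "DLL3 cytoplasmic epitope not detected", adding that this is unfavorable but insufficient reason to withhold treatment.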